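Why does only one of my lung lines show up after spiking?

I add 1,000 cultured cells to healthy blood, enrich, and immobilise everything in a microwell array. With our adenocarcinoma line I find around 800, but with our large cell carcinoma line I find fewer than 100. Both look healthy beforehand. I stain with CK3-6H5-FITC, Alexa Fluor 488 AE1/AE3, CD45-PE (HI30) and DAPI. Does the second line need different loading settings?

Accepted answer: Your missing cells may already be in the wells. When cytokeratin is sparse, directly conjugated antibodies can leave roughly 90% of cells below threshold, however many isoforms the mixture recognises. A strongly expressing line will look fine throughout. Try two-layer staining before altering the loading, because each primary then collects several fluorescent secondaries.

Buy your three cytokeratin clones unconjugated, plus a secondary specific for mouse IgG1. Swap HI30 for the IgG2a clone 5B1. Keeping HI30, which is IgG1, or using an ordinary anti-mouse secondary would make your white cells glow in the cytokeratin channel.

Do the staining at room temperature.

1. Make a diluent of PBS, 1% BSA, 0.05% Tween 20 and Fc receptor blocker.
2. Fix and permeabilise the immobilised cells.
3. Give them 30 minutes with CK3-6H5, AE1 and AE3. Try 5 µg/mL first.
4. Rinse three times.
5. Give them 20 minutes with 10 µg/mL Alexa Fluor 488 anti-mouse IgG1, 5B1-PE at about 1:11 and 0.5 µg/mL DAPI.
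6. Rinse three more times and image. A tumour cell has a nucleus and cytokeratin signal but lacks CD45.

Tune the antibody amounts, exposure and threshold on whichever line is weakest, against blood with no spike and a control omitting the cytokeratin primaries. Then test both lines in replicate at around 10, 100 and 1,000 cells. Look for a linear response, and take 100 × detected / spiked as your percentage recovery.

To confirm the diagnosis, split a sample between your old and new stains, counting cells before either. Similar loading with better detection implicates brightness. Cells absent before staining implicate enrichment or capture.

Recovering half to three-quarters of a dim line is a reasonable hope, although experience is limited to a few lines on one platform. No secondary will rescue cells that make no cytokeratin at all.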